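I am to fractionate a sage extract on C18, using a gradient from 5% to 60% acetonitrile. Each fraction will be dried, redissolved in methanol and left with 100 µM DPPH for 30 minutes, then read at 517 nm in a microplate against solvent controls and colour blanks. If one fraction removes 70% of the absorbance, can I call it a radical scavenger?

This job involves both a reactive indicator and a separation. A separation can transform a fragile molecule passing through it, and the loss then gets credited to the sample. Water-rich gradients do that to DPPH, reducing enough to erase its peak even at 1 mM, which is why injected mixtures need something like 2.5 mM.

But the radical has to travel through the column for that to happen. Mine first meets the fractions after they have been collected and dried, and it is measured in the well where it reacts. So yes, that fraction would contain a DPPH scavenger. I will keep to 100 µM, subtract the colour blanks and calculate inhibition against the solvent control as usual.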